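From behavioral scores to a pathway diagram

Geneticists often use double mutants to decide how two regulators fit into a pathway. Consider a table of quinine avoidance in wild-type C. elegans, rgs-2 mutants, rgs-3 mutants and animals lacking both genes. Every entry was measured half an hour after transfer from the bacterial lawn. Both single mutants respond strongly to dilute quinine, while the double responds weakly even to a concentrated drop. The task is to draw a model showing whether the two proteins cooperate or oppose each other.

Such tables arise by sampling a behavior that changes as animals go without food. These mutants first appear insensitive and later become hypersensitive. The singles make that transition by about 30 minutes. The double needs about 45 minutes to become hypersensitive to 1 mM quinine and about 60 to avoid 10 mM normally. A half-hour table falls between the transitions and can suggest antagonism between proteins that act in the same direction.

One proposed explanation is that excessive signaling reduces output from the ASH sensory neurons until food deprivation dampens it. Losing two inhibitors would lengthen that process, although this account of the delay has not been tested directly.

Before drawing any arrows, measure all four genotypes at 10, 30, 45 and 60 minutes, using new animals each time with buffer and both doses. Calculate D(t) = mutant fraction responding at time t − wild-type fraction responding at time t. Wild type is needed throughout because its avoidance wanes. Plot D for each dose, test the genotype-by-time interaction, and continue if D is still increasing. A double mutant that reaches the same hypersensitivity later should be modeled as delayed, and its early weakness does not establish suppression.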